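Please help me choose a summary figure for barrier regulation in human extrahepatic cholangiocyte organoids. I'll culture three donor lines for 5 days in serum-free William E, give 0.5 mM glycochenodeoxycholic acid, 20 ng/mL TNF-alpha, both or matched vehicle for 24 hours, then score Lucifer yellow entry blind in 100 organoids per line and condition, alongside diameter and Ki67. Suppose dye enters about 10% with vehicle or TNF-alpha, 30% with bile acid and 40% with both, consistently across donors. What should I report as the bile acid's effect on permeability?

Report that glycochenodeoxycholic acid increased the proportion of dye-permeable organoids by about 20 percentage points, from 10% to 30%, or threefold. With TNF-alpha present, the increase was about 30 points, from 10% to 40%. Plot all four conditions with each donor's values connected.

Keep those two effects separate, because a pooled 25 points would hide the possibility that TNF-alpha sensitises the barrier while doing little alone. Your biological sample size is three donors, so base the uncertainty on the paired donor differences and treat the extra 10 points as suggestive.

Could the leak simply reflect widespread apoptosis? That is unlikely at this dose. At medium pH, this conjugated bile acid is almost entirely ionised and crosses membranes poorly, and 0.5 mM is below the low millimolar range where it forms micelles. Cholangiocytes also lack NTCP, the uptake transporter that makes hepatocytes so susceptible. Consistent with that, 60–70% of treated organoids still exclude a small dye, which requires a continuous, sealed epithelium. The result supports impaired barrier function.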